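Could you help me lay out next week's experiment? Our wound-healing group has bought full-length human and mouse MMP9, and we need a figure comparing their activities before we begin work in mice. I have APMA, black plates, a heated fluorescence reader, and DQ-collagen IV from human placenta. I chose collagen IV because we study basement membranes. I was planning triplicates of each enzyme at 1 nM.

Active mouse MMP9 can look dead on human DQ-collagen IV. At 1 nM it reportedly follows the blank, while human MMP9 gives a dependable rise. Your figure therefore needs a substrate that both enzymes cut.

1. Order DQ-gelatin. Activate both enzymes with APMA overnight at 37°C in 50 mM Tris pH 7.5, 150 mM NaCl, 10 mM calcium chloride, and 0.05% Brij-35.
2. Make dilution series around 0.25 nM human and 1 nM mouse enzyme, and follow them on 25 µg/ml gelatin for 30 minutes.
3. Where initial rates scale with concentration, subtract the no-enzyme slope and divide by enzyme concentration. Plot these values in your figure.
4. Separately, give 1 nM of each enzyme 25 µg/ml collagen for three hours at 37°C, exciting at 495 nm and reading at 515 nm. This checks the mouse finding, which has little published support.

If only the human trace rises on collagen and both rise on gelatin, both preparations work. Draw no conclusion from this about basement membranes in mouse wounds.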